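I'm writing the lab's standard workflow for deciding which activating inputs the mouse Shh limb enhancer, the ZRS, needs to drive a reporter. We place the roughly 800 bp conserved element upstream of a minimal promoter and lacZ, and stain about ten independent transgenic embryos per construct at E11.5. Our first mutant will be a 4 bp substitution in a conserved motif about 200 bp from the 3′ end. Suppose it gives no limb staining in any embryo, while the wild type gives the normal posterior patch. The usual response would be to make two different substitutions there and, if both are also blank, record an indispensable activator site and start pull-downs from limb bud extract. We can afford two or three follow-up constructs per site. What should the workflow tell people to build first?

Let's start with what could make those embryos blank. Integration effects can silence individual transgenes, but hardly ten independent ones when the wild type works reliably. Our substitution might have created a repressor site, and different substitutions would test that well, since they are unlikely to create the same one. Spacing is unchanged, so we can let that go.

Now suppose all three substitutions are blank. We would know that those bases are needed in the otherwise intact element, but would we know that they supply an activating input? They might instead counteract a nearby inhibitory sequence. Every substitution would then destroy that protection, leave the inhibitor in place and give the same blank limb. This deserves attention in the ZRS, which must be kept silent in most of the limb and so combines repression with its many activating inputs. Complete loss from four bases fits either explanation, and more substitutions would use up our budget without separating them.

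Removing the motif together with its surroundings can separate them, and its position makes that practical. Cutting just upstream of it leaves nearly 600 bp. If the motif supplies an input the enhancer cannot do without, that fragment must also be blank. If posterior staining returns, the motif is dispensable for activation in that fragment, and we would suspect either relief of local repression or a repressor site created by our mutation. A blank truncation is less decisive, because we may have removed other activators or left an inhibitor upstream.

The workflow should therefore say to build a deletion of the motif and its neighbourhood first, here a 3′ truncation of a little over 200 bp, with the same promoter and embryo numbers. Follow it with one different substitution in the full element to exclude a newly created site, and start activator pull-downs only if both are blank. I'm fairly confident this order is more informative, although hidden repression remains a possibility to test and the site may well prove to bind an ordinary activator.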